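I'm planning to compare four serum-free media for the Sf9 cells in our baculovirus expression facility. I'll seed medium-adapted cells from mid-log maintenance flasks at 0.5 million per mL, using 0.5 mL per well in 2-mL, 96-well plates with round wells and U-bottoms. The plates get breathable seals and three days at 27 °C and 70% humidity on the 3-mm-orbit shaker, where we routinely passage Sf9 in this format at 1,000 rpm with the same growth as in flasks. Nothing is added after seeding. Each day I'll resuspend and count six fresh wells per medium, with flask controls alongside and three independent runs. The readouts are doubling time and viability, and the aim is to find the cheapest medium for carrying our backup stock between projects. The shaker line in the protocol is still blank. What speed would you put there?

The most useful fact here is that your Sf9 cells already grow as well in these plates as in flasks, on this same shaker. Round wells have no corners to help mixing, and a 3-mm orbit needs a high speed to get half a millilitre swirling properly. A setting borrowed from flasks would risk leaving the cells settled in the U-bottoms and short of oxygen, but your routine passaging shows that you are clear of that problem.

Going faster is unlikely to buy anything. Once the cells stay suspended and oxygen supply meets demand, growth is set by the cells and the medium, and extra agitation mainly raises the risk of damage and wetted seals. With a doubling time of about a day, you should reach roughly 4 million per mL by day three, an ordinary density for Sf9. Going slower to be gentle would give up mixing to solve a shear problem you have no sign of.

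The four media could differ in surfactant content, so one might protect cells from agitation less well than your usual medium does. However, serum-free insect media are generally made for suspension culture, and your flask controls should reveal any medium that does poorly only in plates. Using adapted, mid-log cells also removes the main reason for a lag that could be mistaken for a shaking effect.

Evaporation should be modest over three days with this volume, seals and humidified air, and it has not spoiled the agreement with flasks so far. Counting fresh wells each day means that sampling never lowers the volume in a well you will count later, and nothing is added to raise it. The liquid should therefore move in much the same way throughout the run. Since you are choosing a medium to carry backup stock, you also have no need to support the highest possible density.

I'm confident your established setting suits this comparison. Put 1,000 rpm, 3-mm orbit, on that line.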